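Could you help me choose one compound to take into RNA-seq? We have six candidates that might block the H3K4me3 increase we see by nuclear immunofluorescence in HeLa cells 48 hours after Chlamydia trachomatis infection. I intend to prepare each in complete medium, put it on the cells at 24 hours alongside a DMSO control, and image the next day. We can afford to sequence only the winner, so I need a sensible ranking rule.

Your ranking depends on a wide gap between infected and mock nuclei, so protect that gap first. Feeding at 24 hours by itself removes part of the later hypermethylation. DMSO wells fed alike remain a fair control, but the candidates become harder to separate from noise.

1. Deliver each candidate in the medium already on the cells. Withdraw about 100 µL, mix in concentrated stock, return it, and rock. Match DMSO across dosed wells.
2. Put untouched and fresh-medium-only wells on every plate, both infected and mock. Their difference shows what feeding costs you.
3. Mask the inclusions, then record nuclear intensities and the percentage of nuclei above twice the corresponding mock mean.
4. Proceed only if untouched infected wells are hypermethylated and DMSO wells resemble them.
5. Rank candidates by their reduction relative to DMSO, with inclusion fluorescence alongside. A candidate that lowers bacterial load may lower the mark indirectly.

Choose the strongest reproducible reduction at comparable load. Prepare the sequencing cultures with the same dosing and feeding schedule, so that they represent the state you imaged.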